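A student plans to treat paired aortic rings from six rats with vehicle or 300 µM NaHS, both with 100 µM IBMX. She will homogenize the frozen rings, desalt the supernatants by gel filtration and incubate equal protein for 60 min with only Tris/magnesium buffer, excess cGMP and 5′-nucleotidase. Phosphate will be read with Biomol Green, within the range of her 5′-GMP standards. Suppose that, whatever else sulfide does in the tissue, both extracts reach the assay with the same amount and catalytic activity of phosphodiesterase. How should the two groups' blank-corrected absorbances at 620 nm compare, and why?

Her colour comes from a two-step reaction: phosphodiesterase converts cGMP to 5′-GMP, and the nucleotidase releases one phosphate from each. With substrate and coupling enzyme in excess, absorbance follows the phosphodiesterase activity in the tube.

You might wonder about soluble guanylate cyclase, which survives desalting and could have responded to sulfide. It needs GTP to make cGMP, however, and the column removes tissue GTP while the assay supplies none. Any trace production would be negligible beside the added cGMP, so it cannot appreciably change the rate.

Carryover could also matter if residual sulfide affected the molybdate reagent or the treated rings contributed more free phosphate. Both are small solutes removed by gel filtration, as is IBMX, and sulfide is further diluted during homogenization and lost by oxidation and volatilization. Too little should remain to separate the groups.

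Given equal phosphodiesterase amount and activity, she should see essentially the same blank-corrected absorbance at 620 nm in both groups, because both generate the same amount of 5′-GMP and hence phosphate in 60 minutes. That would still be compatible with reversible inhibition by sulfide in the intact rings, which would be lost during preparation.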